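**Handout: dating a trace**

Under the microscope, a neat hair bundle can sit on cultured inner-ear tissue with no cell beneath it. Cisplatin has destroyed the body, yet the bundle still stains and gets counted as a survivor. When a marker outlasts its owner, counts mix past with present.

**Exercise**

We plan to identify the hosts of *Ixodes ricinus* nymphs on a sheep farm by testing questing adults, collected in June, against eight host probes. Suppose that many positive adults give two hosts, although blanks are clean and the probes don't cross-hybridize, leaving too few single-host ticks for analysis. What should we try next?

**Solution**

The plan expects each trace to disappear when its successor arrives. If traces linger, old ones swell the current count. Here the larval meal's DNA is the bundle left standing, and it would inflate the apparent importance of larval hosts to nymphs. No second stain can expose it.

Larval host DNA can come through two molts, so retain the doubles as possibly two real meals. Don't pick the stronger signal or simply collect more singles, since a lone detection may be the older meal. Label all adults "stage unresolved", and sample feeding nymphs from sheep and wildlife. As laboratories report mixed results, also check whether adults reared on two known bloods reveal the first.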